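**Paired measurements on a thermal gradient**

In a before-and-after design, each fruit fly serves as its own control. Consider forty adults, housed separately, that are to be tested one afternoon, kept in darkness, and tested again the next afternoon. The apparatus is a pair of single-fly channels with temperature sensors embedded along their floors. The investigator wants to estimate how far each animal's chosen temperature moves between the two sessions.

Release each fly, wait three minutes, and record the sensor temperature at its position once. Solitary flies have usually settled by then, so following them for 10–20 minutes adds little. It also stretches the session, mixing the daily rise in preference into the measurements. Allowing five minutes per fly including handling, two channels finish forty flies in 100 minutes. Repeat at the same clock time and in the same order. Because support for this timing comes from one laboratory, confirm beforehand that 10- and 20-minute readings agree in your channels.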